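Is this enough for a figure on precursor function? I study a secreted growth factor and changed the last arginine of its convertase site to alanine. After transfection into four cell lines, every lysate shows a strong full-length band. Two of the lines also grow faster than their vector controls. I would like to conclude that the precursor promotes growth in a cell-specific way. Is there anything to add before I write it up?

That conclusion could give the precursor credit for mature protein made by just those two lines. Their proteases may cut your mutant somewhere else, and your lysates cannot exclude this, since even a wild-type protein can appear almost wholly unprocessed inside cells.

GDF15 shows the risk. Its R193A mutation works in SW480, yet Caco-2 still makes a mature-sized product. A second motif at residues 209–212 might explain it, but that is untested, and the immunoblot evidence says little about other proteins. Here is how to check yours.

Start at your desk by finding every place where two arginines have two residues between them. Include the mature region, and remember that folding may make some matches inaccessible. Work out the resulting masses using 0.11 kDa per residue plus any tags and glycans, and see which pieces keep your epitope. A nearby backup cut may look just like the ordinary mature band.

Then do the part that matters most, which is to **blot conditioned medium from all four lines**. Give each line empty vector, wild type and mutant, and include a host where the mutation is known to block processing. Use a C-terminal tag to exclude endogenous protein, and reduce the samples so that your predicted monomer sizes apply.

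For each lane, divide the mature signal by the sum of mature and precursor signals. Normal processing differs among lines, so set each mutant against its own wild-type control. The fraction can read high if the matrix holds back precursor.

Should mature protein remain, treat separate cultures with convertase and metalloproteinase inhibitors. You can then test the suspected position by adding a second mutation, provided that protein is still secreted, or by identifying the fragment's N-terminus.

Keep your precursor claim only for lines where the mature form is negligible. For the others, repeat the growth assay with a validated construct or move to another host.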